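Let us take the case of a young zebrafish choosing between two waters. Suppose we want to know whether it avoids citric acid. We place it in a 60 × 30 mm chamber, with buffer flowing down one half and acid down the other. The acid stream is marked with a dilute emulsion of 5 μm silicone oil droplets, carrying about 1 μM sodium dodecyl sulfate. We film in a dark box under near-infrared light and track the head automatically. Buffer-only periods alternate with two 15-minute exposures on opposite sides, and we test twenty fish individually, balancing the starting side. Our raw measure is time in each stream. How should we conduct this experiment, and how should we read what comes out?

Two-stream choice tests rely on a marker that follows the water without influencing the animal. That is usually a dissolved dye, so I would first ask whether your droplets can do the same job. Silicone oil is inert and close to water in density, so 5 μm droplets rise at roughly a micrometre per second or less, which is negligible during passage. Dodecyl sulfate remains charged in mild acid, so acidification should not strip their stabilising charge.

Could the fish respond to the marker itself? Darkness removes the visual cue, and the droplets are far smaller than its usual prey. The surfactant is at about 0.3 mg/L, thousands of times below its micelle-forming concentration and unlikely to irritate during brief visits. Detection is possible, but the marker would have to drive a sustained preference comparable to the acid's to change your conclusion. That is unlikely, and a marker-only run can confirm it.

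The method also relies on the stimulus surviving in the carrier water, and an acid can be neutralised by buffer. This matters if buffer capacity approaches the amount of acid added, so measure the final stream's pH and report it with the concentration.

I would run the experiment as you describe, with matched flow and temperature, acclimation under flow, and full washout between exposures. Use the droplets to locate the boundary in each frame, and score the head against it once the streams are established. For each fish, calculate time in acid minus time in buffer, divided by their sum, and compare this with the same sides during buffer-only periods. A negative index that follows the acid when it changes sides, in fish that keep swimming and encounter both streams, means avoidance. That is the likely result if the pH is appreciably lowered, and you can reasonably attribute it to the citric acid solution, without yet separating acidity from citrate.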